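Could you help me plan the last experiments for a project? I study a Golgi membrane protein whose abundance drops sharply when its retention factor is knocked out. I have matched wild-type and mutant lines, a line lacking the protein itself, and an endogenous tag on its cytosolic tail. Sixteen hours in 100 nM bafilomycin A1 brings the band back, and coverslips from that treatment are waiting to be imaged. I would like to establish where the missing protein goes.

Build your case on lysosomes from cells that never received bafilomycin. The pump it inhibits also acidifies the Golgi and endosomes, so long treatment can strand protein in the Golgi even if it normally reaches lysosomes. Your restored band could reflect blocked delivery or blocked digestion.

1. Image the coverslips, expecting that Golgi staining may dominate. Set background with the target-null line, then express Golgi and lysosomal signals separately as fractions of whole-cell signal.

2. Blot untreated lysates for the tail tag. Keep the bottom of the membrane and expose it for a long time, because luminal digestion can leave small stubs.

3. Prepare the decisive comparison with two sets of both genotypes. Feed them dextran-coated magnetite for 24 hours and chase for 24 hours. Give one set E64d, leupeptin and pepstatin A for the final 24 hours, leaving the other untreated.

4. Homogenize without detergent and capture lysosomes from the postnuclear supernatant on a magnetic column. Check for Golgi and endoplasmic reticulum contamination. Stain matching cultures for your protein and a lysosomal marker.

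5. Measure any precursor, the mature protein and fragments relative to a lysosomal membrane marker. Look for an increase over wild type accompanied by fragments, since some lysosomal protein is normal. Digestion can also push the untreated mutant signal below wild type. In that event, still search for fragments and see whether the inhibitors raise lysosomal signal in blots and images.

6. Separately, test whether bafilomycin reduces the fragments, interpreting this beside your images. If the protein is normally cleaved, inhibit its processing protease and repeat the isolation to learn whether delivery requires cleavage.

The exit block is inferred from localization and varies in strength, so your images are the guide to your own line. Protease inhibitors also fail to reveal cargo in some lines, which leaves a negative result inconclusive.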